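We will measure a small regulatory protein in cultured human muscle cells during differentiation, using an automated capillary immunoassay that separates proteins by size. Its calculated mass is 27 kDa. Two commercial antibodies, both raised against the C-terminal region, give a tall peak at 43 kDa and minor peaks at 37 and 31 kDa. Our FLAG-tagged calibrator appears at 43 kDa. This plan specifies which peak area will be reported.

All three peaks will be integrated separately until one is identified. Antibodies against the same region can bind the same abundant bystander, and FLAG can retard the calibrator beyond its added mass. The tall peak could therefore match by coincidence while a minor peak is our protein.

The deciding run will compare knockdown and parental lysates at equal total protein, with depletion confirmed by RT-qPCR. We will use both existing antibodies and a new one against the N-terminus, sampling on the day of differentiation when the mRNA is highest.

Lysates from untagged, tagged and empty-vector transfections will run in neighboring capillaries, detected with antibodies against the protein itself. The untagged product will define the expected position. We will apply no fixed correction for the tag, because its effect must be measured for this protein on this instrument.

We will report the peak that shrinks with all three antibodies and matches the untagged product, whatever its height. Peaks that survive effective knockdown will be marked probably nonspecific. If none qualifies, we will list apparent sizes without identities.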